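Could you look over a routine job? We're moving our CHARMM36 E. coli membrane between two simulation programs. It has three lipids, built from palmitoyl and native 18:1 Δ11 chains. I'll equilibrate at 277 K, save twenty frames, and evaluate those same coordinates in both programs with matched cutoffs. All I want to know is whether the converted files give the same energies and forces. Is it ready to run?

A natural mixture pared down to its commonest parts does make me pause, because uniformity encourages tight packing. Such a bilayer can over-order in the cold, probably through lost chain variety as well as excess saturation. For structural predictions, you would match the extract's saturation, even with a lipid lacking saturated tails, and try the more central Δ9 double bond. Labs have had mixed results, so you would check that against the full composition.

However, the error matters only when the model's packing is taken to represent the extract's. Your two programs receive identical coordinates, and should agree whether those frames are fluid or partly gelled. Keep the lipids you have, run the job, and compare the forces and each energy term.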